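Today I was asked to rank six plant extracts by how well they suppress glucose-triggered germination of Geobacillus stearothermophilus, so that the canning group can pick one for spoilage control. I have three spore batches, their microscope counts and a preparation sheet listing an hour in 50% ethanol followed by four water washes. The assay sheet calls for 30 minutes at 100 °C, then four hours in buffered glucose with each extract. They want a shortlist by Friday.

A ranking needs an extract-free control that germinates, and this schedule would probably ruin mine. Ethanol or boiling alone activates these spores, but boiling after ethanol leaves about 5% germination at most, despite the washes. Every extract would look like a perfect inhibitor.

My batches have had their activation, so I will strike out the boil. Before using any extract, I will confirm that unheated spores darken under phase contrast after four hours at 55 °C in 100 mM glucose, while those in plain buffer stay bright.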